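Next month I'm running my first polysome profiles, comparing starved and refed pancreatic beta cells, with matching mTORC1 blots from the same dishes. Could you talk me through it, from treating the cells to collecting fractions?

I'd leave out the usual cycloheximide pretreatment, since it can activate mTORC1 in starved cells, and add the drug only at lysis. Assuming MIN6 or INS-1 cells, start with one 15 cm dish per gradient at 70 to 80% confluence. Starve for 1 to 2 hours without amino acids in 2.8 mM glucose, then refeed for 30 minutes with amino acids and 16.7 mM glucose. Hold glucose constant if you're testing amino acids alone.

Rinse on ice with cold PBS and scrape into 400 µL of RNase-free 20 mM Tris pH 7.5, 100 mM KCl, 5 mM MgCl2, 1% Triton, 1 mM DTT and 100 µg/mL cycloheximide, with RNase, phosphatase and EDTA-free protease inhibitors. After 10 minutes, clear at 16,000 g for 10 minutes at 4°C. Boil an aliquot in sample buffer for phospho-S6K and 4E-BP1 blots, and save 10% as input RNA.

Load equal A260 amounts, around 5 to 10 units, onto 10 to 50% sucrose gradients in the same salts. Spin in an SW41 at 36,000 rpm for 2 hours at 4°C. Collect about twelve 1 mL fractions while recording A254, and freeze at −80°C. Refeeding should shrink the 80S peak and enlarge the polysomes.

Do a practice run first, especially with primary islets, where you'll need to pool several hundred and smaller gradients help.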